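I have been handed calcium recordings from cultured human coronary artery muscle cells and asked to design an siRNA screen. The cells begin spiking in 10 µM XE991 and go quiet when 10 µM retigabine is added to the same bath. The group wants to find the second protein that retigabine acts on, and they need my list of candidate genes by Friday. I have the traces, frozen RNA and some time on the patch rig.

I should measure how much Kv7 current survives the XE991 before ordering any siRNA. The screen assumes that none does. Yet 10 µM leaves roughly half the current through Kv7.5-containing channels, and retigabine can raise that remainder above the starting level. Kv7.4 is mostly blocked and barely recovers. The spiking cannot tell me which case I have, because partial block can set it off.

First I will run quantitative PCR on the frozen RNA to find the dominant subunits. Immunostaining can support that, though I cannot rank subunits by the brightness of different antibodies.

Next I need the unblocked fraction, u = 1/(1 + concentration/IC50). The IC50 is 1–5 µM for Kv7.1–7.4 and about 60 µM for Kv7.5. I will use measured inhibition where I can, since the formula overstates what remains of Kv7.5. Then I multiply u by retigabine's fold enhancement at the relevant voltage. Anything near or above one means Kv7 could explain our traces.

The voltage clamp matters most. I will record in vehicle (Iv), XE991 (Ix) and both drugs (Ir), then calculate (Ir − Ix)/(Iv − Ix), where one is full rescue. Kv7.4 will be my sensitive comparison. If I also express Kv7.5, it may need Kv7.3 to give a usable current.

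Finally, I will follow voltage and calcium together in intact cells. Rescue should repolarize them as spiking stops and should fade as I deepen the block.

Findings differ between labs, and the overshoot comes from transfected Kv7.3/7.5 at −20 mV, so I need to see it in our cultures. Even then, an additional target remains possible. If sensitive subunits dominate I expect little rescue, and none through Kv7.1, which retigabine does not activate. I will recommend the screen, starting with calcium channels, if retigabine still works after verified near-complete block.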